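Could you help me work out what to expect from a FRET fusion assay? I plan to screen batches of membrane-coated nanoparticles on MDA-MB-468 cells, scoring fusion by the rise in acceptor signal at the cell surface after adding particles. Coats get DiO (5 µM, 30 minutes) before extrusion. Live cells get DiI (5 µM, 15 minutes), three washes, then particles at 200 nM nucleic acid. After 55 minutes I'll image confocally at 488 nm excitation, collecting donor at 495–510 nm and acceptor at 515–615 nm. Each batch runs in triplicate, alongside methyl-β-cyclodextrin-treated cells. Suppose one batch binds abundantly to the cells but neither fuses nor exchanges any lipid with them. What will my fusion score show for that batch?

Let's follow the dye. DiO goes into the coats, some is lost during extrusion, and the rest rides onto the cell surface. With no fusion or lipid exchange, nearly all of it stays beyond the few nanometres needed for transfer to DiI. Contact points might give a little FRET, but they involve only a small fraction of each coat.

Now we follow the photons. At 488 nm we excite DiO strongly. It peaks near 501 nm but has a long tail, so roughly half or more of its emission falls within 515–615 nm. Our acceptor window could therefore collect more DiO light than our narrow donor window does. With abundant binding, that is a large signal, appearing exactly where and when we score fusion.

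We also excite DiI directly, though weakly. That is present before particles arrive, so baseline subtraction largely removes it, whereas the DiO spillover arrives with the particles and remains. Methyl-β-cyclodextrin won't settle things, because any reduction in binding would look like inhibited fusion.

So we should expect a clear false-positive score for this batch, tracking the amount bound and possibly exceeding that of a fusing batch that binds less. To fix it, we move the acceptor window to about 570–615 nm, measure the remaining spillover using DiO particles on unstained cells, and measure direct excitation using DiI-only cells. We subtract both, normalise to bound particles, and confirm hits by donor recovery after acceptor photobleaching. This batch should then score near zero.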